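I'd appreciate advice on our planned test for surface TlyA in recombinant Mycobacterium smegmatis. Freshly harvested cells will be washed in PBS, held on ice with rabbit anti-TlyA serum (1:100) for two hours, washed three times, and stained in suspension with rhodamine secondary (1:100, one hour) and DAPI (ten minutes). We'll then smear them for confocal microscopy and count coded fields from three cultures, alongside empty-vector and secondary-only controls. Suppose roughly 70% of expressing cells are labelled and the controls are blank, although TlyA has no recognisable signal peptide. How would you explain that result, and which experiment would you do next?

Your cells meet the antibodies unfixed and in suspension, before smearing can damage them. IgG cannot cross an intact mycobacterial envelope, and the few damaged cells in a fresh culture are unlikely to account for 70% labelling. With both controls blank, the best explanation is that TlyA is exposed on the surface. A missing signal peptide does not argue strongly against this, because mycobacteria export some proteins without one, for example through ESX systems or SecA2.

Next, I would treat intact cells with proteinase K, expecting surface staining to disappear while a cytoplasmic marker such as RpoB stays intact on a blot. You can then use both assays in export mutants to look for the route.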